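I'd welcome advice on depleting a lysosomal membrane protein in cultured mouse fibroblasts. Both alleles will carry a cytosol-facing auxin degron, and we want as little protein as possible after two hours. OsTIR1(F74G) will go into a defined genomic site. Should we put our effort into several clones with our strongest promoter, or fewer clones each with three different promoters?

Untagged protein from a second allele would be the usual concern, but you're tagging both.

Your first option bets everything on maximum supply, and forcing a process can take it past its best yield. Peptide-coated tooth enamel regrows in orderly fashion in artificial saliva, yet collects disordered mineral in a strongly supersaturated bath, probably through spontaneous precipitation. If receptor behaves like that mineral supply, all your clones could deplete poorly and you'd blame the degron.

In budding yeast, the very strong TDH3 promoter can leave more target and cause more untreated degradation than moderate ADH1, which already provides ample receptor. For fibroblasts this is only a suspicion, so take the second option. Use weak, moderate and strong promoters, measure target before auxin and at two hours, and include receptor-free cells. Keep the line with least residue and acceptable untreated levels.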